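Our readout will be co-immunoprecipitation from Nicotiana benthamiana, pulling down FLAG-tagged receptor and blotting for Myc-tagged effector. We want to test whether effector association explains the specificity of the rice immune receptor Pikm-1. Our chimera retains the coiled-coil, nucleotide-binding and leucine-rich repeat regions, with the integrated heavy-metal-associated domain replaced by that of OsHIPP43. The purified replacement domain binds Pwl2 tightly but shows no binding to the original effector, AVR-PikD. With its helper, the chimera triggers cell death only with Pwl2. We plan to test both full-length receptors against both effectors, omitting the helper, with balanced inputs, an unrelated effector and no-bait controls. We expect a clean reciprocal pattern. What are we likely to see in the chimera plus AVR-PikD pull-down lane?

If the integrated domain alone determines association, that lane should be empty, and your binding and cell-death results both fit that picture. But would they look any different if AVR-PikD could still associate with the chimera?

The binding experiment used the isolated OsHIPP43 domain, so it says nothing about the coiled-coil, nucleotide-binding and leucine-rich repeat regions. Those come from a receptor adapted to recognise AVR-PikD, and they surround the position where it normally binds, making secondary contacts plausible. The cell-death result shows that AVR-PikD does not activate the chimera, but an association can be too weak or wrongly arranged to trigger signalling. Neither observation therefore excludes a band, and strong expression in N. benthamiana favours recovery of weak or indirectly bridged complexes.

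Your controls address other explanations. Balanced inputs guard against expression differences, the no-bait control reveals binding to beads, and the unrelated effector tests for a generally sticky receptor. Omitting the helper avoids protein loss through cell death. All of these could behave perfectly while AVR-PikD still comes down through the regions that both receptors share.

I would therefore lean towards a detectable AVR-PikD band with the chimera, probably weaker than in the matched pairs, although its strength will depend on expression and washing. An empty lane remains possible, but your data do not entitle you to count on one. A band would not contradict the purified-domain result or mean that the swap had failed. It would indicate that association in a pull-down is insufficient for activation.

Run the planned matrix with one addition, a FLAG-tagged Pikm-1 lacking the integrated domain, tested against both effectors at comparable expression. If it recovers AVR-PikD about as well as the chimera does, read that band as association with the shared receptor regions, and rest your specificity argument on domain binding and cell death.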